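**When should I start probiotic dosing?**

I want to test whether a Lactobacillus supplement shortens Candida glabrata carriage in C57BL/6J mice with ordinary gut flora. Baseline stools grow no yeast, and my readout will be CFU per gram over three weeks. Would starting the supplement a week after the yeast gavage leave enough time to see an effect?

People usually secure colonization with antibiotics, but that disrupts your ordinary flora. Before choosing a date, pilot a single 10⁸-cell gavage across several cages on chow and plain water. You may get three weeks at around 10³ CFU/g of cecum, though only one facility's experience supports that. Other labs see clearance in 2–6 days, and nobody knows why. Your supplement could have nothing left to remove. Plate stool homogenates undiluted, aiming to detect 200 CFU/g or less, and culture day-21 ceca. Start dosing at the plateau only if most pilot mice stay positive throughout.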